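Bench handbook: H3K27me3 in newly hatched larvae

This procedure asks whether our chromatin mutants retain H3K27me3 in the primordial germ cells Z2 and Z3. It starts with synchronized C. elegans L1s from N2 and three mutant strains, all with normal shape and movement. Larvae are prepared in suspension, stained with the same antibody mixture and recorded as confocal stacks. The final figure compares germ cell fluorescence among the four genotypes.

Step 4 has the greatest influence on the comparison. Never apply the N2 digestion time to the mutants. Even without a reported cuticle defect, one strain can need 7 minutes and another 15–30. Too little digestion imitates loss of the mark, and too much breaks the animals apart.

1. Collect about 5 µL of packed larvae per strain, and never exceed 40 µL. Keep volumes alike, because bigger pellets seem to digest sooner.
2. Rinse in water and add 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) to weaken the cuticle. After exactly 2 minutes, add 800 µL egg buffer, centrifuge at 16,000 × g for 1 minute, and wash five times with egg buffer.
3. Add 100 µL pronase E (15 mg/mL in egg buffer) at room temperature. Draw the suspension through a 25-gauge needle a few times per minute to help open the larvae.
4. **Judge every tube separately.** Every few minutes, place 1–2 µL under the dissecting microscope. Proceed at the first rise in fragments and single cells, which resemble dust at 100×. Waiting longer separates germ cells from the neighbors needed for measurement.
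5. Halt digestion with 900 µL L-15 containing fetal bovine serum. Centrifuge at 1,300 × g for 3 minutes, wash twice in the same medium, and fix. Write down the duration.
6. If larvae are intact at 30 minutes, record missing signal as a failed preparation. Pilot new strains and keep independent backups of essential ones, since genotype does not predict resistance.
7. Verify that somatic nuclei stain. Within one slice, divide each germ nucleus's mean fluorescence by that of the closest somatic nucleus, then average per worm. This offsets uneven access only if the mutation spares somatic H3K27me3.
8. Plot ratios against duration across replicates of one strain. The quoted times are informal observations, and their effect on staining needs checking.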